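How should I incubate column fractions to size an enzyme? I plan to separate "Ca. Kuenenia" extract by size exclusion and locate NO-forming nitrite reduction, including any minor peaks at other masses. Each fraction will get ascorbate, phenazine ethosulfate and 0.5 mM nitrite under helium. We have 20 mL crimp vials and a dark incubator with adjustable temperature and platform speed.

Best answer: Think before setting that speed. Whenever a product leaves as a gas, mixing looks like free help, but that argument covers only transport. It says nothing about what else the motion does to a sample.

Here the gas is NO, and although more headspace raises activity, shaking has been observed to lower it. Nobody knows why, and the evidence is thin. Your main peak might survive while a minor one sinks into the blank, leaving you to report a single active species.

Switch the platform off and rely on the roomy vial. Make each fraction one-sixth of a 0.3 mL reaction, which is shallow enough that NO should escape unaided within minutes. Include enzyme-free blanks, hold everything still at 30 °C in the dark, and follow nitrite for two to four hours.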